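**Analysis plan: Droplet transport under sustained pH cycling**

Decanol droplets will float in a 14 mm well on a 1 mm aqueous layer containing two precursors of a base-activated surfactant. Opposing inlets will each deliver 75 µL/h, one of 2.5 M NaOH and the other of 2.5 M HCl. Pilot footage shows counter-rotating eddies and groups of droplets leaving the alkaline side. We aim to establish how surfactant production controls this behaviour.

Circulation and clustering will be analysed as separate outcomes. Molar feeds alone can generate paired eddies, possibly by buoyancy, so flow direction will not count as evidence of Marangoni driving.

We will compare the complete mixture with two controls, each lacking one precursor, at identical depth and acid and base delivery. Each run will yield a two-minute mean velocity field and a record of where droplets assemble and disperse. Features retained in both controls will be classed as not requiring surfactant. Features lost in both will be attributed to its formation. Speed differences will be examined for a partial contribution.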